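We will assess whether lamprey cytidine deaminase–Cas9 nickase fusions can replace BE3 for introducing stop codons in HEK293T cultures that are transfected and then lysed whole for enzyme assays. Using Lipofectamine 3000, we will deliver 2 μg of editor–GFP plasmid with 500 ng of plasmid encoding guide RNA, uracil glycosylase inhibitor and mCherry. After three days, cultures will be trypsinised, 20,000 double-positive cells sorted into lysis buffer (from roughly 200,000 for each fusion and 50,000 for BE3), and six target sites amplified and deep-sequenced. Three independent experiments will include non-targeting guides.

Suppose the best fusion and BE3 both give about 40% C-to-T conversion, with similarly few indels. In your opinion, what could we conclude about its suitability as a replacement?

The step I would look at hardest is the sort, because your enzyme assays will use whole cultures. Besides collecting cells for sequencing, it removes any difference in how many cells received and expressed each editor. That would be harmless if the double-positive fractions were similar, but 20,000 from 200,000 is about 10% for the fusions, while 20,000 from 50,000 is about 40% for BE3.

At 40% conversion within the gate, those cells contribute roughly 4% edited alleles to a fusion culture and 16% to a BE3 culture. Could cells outside the gate close the gap? GFP is only a proxy for editor, and a fusion might fluoresce poorly while still editing. However, the remaining 90% would need to average about 13% conversion just to match BE3's sorted contribution, and BE3 will have dim, edited cells too. I would not count on that.

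Lipofectamine, trypsin and the glycosylase inhibitor plasmid can all stress cells, but they are shared between arms and are unlikely to create a fourfold difference alone. The gap more probably belongs to the constructs or their DNA preparations, through poorer delivery, weaker expression or loss of expressing cells to deaminase toxicity. These counts cannot separate those causes.

You could conclude that the best fusion matches BE3 at these sites in selected double-positive cells. As delivered, though, it is probably not a suitable replacement for your unsorted cultures, where I would expect roughly a quarter as much editing. Even if every conversion made a stop codon, about 96% of alleles would remain intact, against 84% with BE3, so the loss of enzyme activity would be barely detectable. Sequence unsorted day-three cultures for the intended stops, and record viability, double-positive fraction and enzyme activity alongside. The fusion would need better delivery or tolerability, or an enrichment step in the real workflow, before you switch.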